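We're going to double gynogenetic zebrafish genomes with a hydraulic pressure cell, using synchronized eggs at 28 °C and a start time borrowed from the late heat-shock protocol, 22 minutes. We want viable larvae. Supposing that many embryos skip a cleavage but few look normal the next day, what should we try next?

You would have a treatment that does its job but is badly tolerated, delivered at just one point in a fast-moving process. Since efficacy and injury can vary independently, another moment might preserve one and reduce the other. Your stalls could wrongly persuade you that timing was settled, sending you to lower the pressure and perhaps lose doubling.

With heat, health depends on the stage treated and can't be inferred from stalling. It is best around 18 minutes, in a two-minute gap between pronuclear fusion and prophase that both customary times, 13 and 22, miss. The reason is unknown, so a similar window for pressure is only a suspicion. To test it, hold pressure and duration constant, keep ramp times consistent, and start sibling groups every two minutes from 12 to 24 in several clutches. Compare clean stalls, one-day morphology and swim bladders separately, retaining every denominator.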